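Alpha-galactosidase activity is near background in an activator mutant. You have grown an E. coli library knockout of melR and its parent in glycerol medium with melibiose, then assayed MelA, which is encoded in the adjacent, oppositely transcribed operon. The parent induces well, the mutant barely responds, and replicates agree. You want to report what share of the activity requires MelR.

Reporting complete dependence now could credit MelR with a loss caused by missing melA DNA. Library deletions sometimes extend into neighbors, and even a qualitatively correct result cannot show that yours does not. Find the construction primers' homology arms in the parent genome, or sequence both cassette junctions. Check the replaced interval against the current annotation on both strands. If melA, its promoter and its regulatory sites are intact, proceed. Otherwise, report a combined disruption, build a narrower deletion inside melR that spares those elements, confirm its junctions, and repeat the assay.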